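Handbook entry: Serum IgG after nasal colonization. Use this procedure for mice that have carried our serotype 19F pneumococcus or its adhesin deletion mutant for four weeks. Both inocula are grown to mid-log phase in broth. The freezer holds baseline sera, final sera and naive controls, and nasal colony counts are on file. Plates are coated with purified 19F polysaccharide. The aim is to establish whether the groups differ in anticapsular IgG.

The coating here is a single purified antigen, which is also the subject of the question. Growth conditions matter when carriage sera are read on whole-cell lysate, because broth-grown cells can underrepresent biofilm proteins and hide group differences. These plates do not depend on that protein mixture, so follow the standard procedure.

1. Coat all plates from one polysaccharide lot, so that both groups meet the same antigen.
2. Preabsorb the sera with cell wall polysaccharide, because antibodies to this common contaminant can be mistaken for anticapsular IgG.
3. Run serial dilutions in duplicate, since saturated wells conceal differences.
4. Put both groups, naive sera, blanks and a reference pool on every plate to track background and plate variation.
5. Detect with anti-mouse IgG and calculate titers against the reference, so that runs are comparable.
6. Compare the groups alongside their colony counts, because unequal carriage means unequal exposure.

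If the titers are similar, report that no difference in anticapsular IgG was detected, and give the confidence interval.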